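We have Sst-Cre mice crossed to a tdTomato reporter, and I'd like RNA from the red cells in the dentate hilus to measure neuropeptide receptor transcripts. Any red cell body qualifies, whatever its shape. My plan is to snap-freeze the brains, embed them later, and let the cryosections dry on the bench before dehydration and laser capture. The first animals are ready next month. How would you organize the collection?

Keep your mice, but pilot different handling. Snap-freezing before embedding loses considerable tdTomato, and air-drying lets soluble reporters escape. Embed the brains fresh, barely warm sections onto precooled slides, and keep them frozen until a rapid passage through 70%, 95% and 100% ethanol and xylene. Retention varies among labs, so look for distinct somata before committing the cohort.

Switch only if that fails or you later need dendrites. For morphology, choose a multipass transmembrane fusion such as eNpHR3.0-YFP or ChR2-YFP, which outlines cells even after air-drying and solvents.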